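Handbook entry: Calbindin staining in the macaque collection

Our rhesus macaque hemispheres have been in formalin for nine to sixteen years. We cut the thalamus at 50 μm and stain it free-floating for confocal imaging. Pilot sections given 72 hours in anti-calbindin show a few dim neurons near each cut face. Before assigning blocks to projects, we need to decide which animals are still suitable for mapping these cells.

Grading blocks from this pilot could discard good tissue and miss buried neurons. Antibody may run out or move slowly through heavily cross-linked brain, so supply more before judging.

1. Expose unstained sections in phosphate-buffered saline to ultraviolet light for 18–24 hours, because autofluorescence conceals dim cells.
2. Permeabilize in 0.3% Triton X-100 for 30 minutes, then add 2% horse serum for two hours to limit nonspecific binding.
3. Shake in primary, 1:200 in blocking solution, for 72 hours at 4 °C.
4. **Replace it with fresh primary for another 72 hours.** This step often rescues labeling without retrieval or clearing. Give 100 μm sections a third round.
5. Wash and apply secondary for two hours at room temperature. Repeat with fresh secondary at 100 μm, since it too must reach the center.
6. Image adjacent sections given one, two and three rounds at identical settings, including the oldest block and no-primary controls. Adopt the fewest rounds that label neurons evenly throughout. This check matters because the supporting evidence is largely qualitative and comes from human brain.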